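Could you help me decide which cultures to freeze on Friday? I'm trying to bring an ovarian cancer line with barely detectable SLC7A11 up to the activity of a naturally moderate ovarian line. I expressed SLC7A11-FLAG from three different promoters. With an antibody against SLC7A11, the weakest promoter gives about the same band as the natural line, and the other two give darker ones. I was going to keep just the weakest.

Choosing the equal band is customary, but it will probably leave you short of activity. Even modest amounts of added SLC7A11 tend to underperform native protein, perhaps through competition for the trafficking partner SLC3A2.

Freeze all three. Then compare their labelled cystine uptake with the parent and natural line, side by side, using resting cells, linear timing and an erastin control. Keep whichever matches the natural line per cell after background subtraction. Expect a darker band to win, although the evidence is too sparse to say how much darker.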